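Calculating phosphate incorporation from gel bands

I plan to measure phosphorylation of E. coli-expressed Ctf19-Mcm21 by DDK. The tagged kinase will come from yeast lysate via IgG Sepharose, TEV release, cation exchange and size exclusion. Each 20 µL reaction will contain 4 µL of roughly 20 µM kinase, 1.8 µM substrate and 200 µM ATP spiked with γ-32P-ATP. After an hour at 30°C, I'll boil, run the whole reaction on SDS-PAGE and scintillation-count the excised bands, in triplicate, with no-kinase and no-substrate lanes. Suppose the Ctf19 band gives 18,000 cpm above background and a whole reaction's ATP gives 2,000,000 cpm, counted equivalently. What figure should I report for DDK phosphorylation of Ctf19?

Report about 1.0 mol of phosphate per mol of Ctf19 after one hour at 30°C, with the standard deviation of your triplicates.

Each reaction contains 200 µM × 20 µL = 4,000 pmol of ATP, giving a specific activity of 2,000,000 ÷ 4,000 = 500 cpm per pmol. The band therefore holds 18,000 ÷ 500 = 36 pmol of phosphate. You loaded 1.8 µM × 20 µL = 36 pmol of substrate, so the ratio is 1.0. Only 0.9% of the ATP ended up in this band.

At roughly 4 µM, the kinase outnumbers the substrate, so its autophosphorylation could seem a concern. However, Cdc7 and Dbf4, at about 58 and 81 kDa, run above Ctf19 at about 43 kDa, and the matching slice of your no-substrate lane accounts for any labelled fragments there.

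The figure is an average over all Ctf19 molecules and sites, so describe it as one phosphate incorporated per molecule on average under these conditions.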